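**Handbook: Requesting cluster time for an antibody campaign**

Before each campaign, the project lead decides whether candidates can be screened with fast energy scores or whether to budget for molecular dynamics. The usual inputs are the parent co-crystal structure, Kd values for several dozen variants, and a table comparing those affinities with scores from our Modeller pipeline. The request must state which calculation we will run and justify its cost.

A quick reading of a poor table would blame the scores and commit us to expensive simulations, when the model builder may be responsible.

1. Reserve some measured variants, because the best of many combinations will look better than it is.
2. Build about 20 models per variant, parent included, in Rosetta as well as Modeller. This step matters most: the builder can shift correlation as much as twofold, despite repair and averaging.
3. Match the template and minimization, so that differences trace to the builder.
4. Run each fast score with its normal preparation on both sets, and correlate variant means with RT ln Kd. Treat antigens separately, because offsets between them distort pooled correlations.
5. Bootstrap over variants to compare combinations, then test the leader on the reserve. Evidence for a builder advantage is limited, so our own data must decide.
6. Budget for that combination if it holds up. Consider dynamics only afterward, since simulating the separation of a complex costs far more and may rank no better.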